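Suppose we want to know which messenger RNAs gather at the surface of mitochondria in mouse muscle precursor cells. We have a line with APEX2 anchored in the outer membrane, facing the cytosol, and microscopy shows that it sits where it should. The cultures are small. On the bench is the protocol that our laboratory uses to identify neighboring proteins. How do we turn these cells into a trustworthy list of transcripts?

Your biggest decision is what goes into the medium, and you should begin with biotin-aniline at 5 mM. That protein protocol will call for 0.5 mM biotin-phenol, a concentration that limits how much RNA gets tagged. Why not just add ten times more of it? You would recover more RNA, but also substantially more from the wrong places. Biotin-aniline stays local at the higher dose, perhaps because its radicals are quenched sooner. A protein blot will mislead you here, since concentrated biotin-phenol looks best on it.

Now for the bench work. Give the cells 30 minutes with the probe at 37°C, followed by 1 mM hydrogen peroxide for ten seconds. Stop the reaction with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Cells tolerate the probe itself well, but the complete reaction is toxic. Extract the RNA at once, digest the DNA with DNase, and pull down on streptavidin.

Our knowledge comes from HEK293T cells, with direct dose evidence only for APEX2 L242F, so try 0.5 mM biotin-aniline alongside. From RT-qPCR, calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched). Provided you assay equal cDNA fractions, k is the input RNA mass reverse transcribed, divided by the mass put into the pulldown, divided by the fraction of eluate reverse transcribed. Do this for a known local transcript and a nuclear one. If local recovery climbs and the local-to-nuclear ratio holds, stay at 5 mM.

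Should you rebuild the construct, L242F can give up to about twice the RNA, but check it for a slight shift toward the cytoplasm.

Finally, our enzyme faces the cytosol and will tag passing RNAs too. Sequence an identically labeled cytosolic APEX2 control, choose your enrichment cutoff by ROC analysis of known positives and negatives, and confirm new hits by single-molecule FISH. A no-peroxide control alone cannot establish location.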